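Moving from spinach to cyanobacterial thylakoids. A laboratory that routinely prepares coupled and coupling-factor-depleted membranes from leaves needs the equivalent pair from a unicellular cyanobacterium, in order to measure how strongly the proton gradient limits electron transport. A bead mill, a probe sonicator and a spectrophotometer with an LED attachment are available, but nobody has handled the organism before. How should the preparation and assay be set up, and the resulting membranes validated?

I would use Synechocystis 6803, break it in the bead mill and strip half of each preparation with EDTA. Grow 1 to 2 litres in BG-11 at 30 °C and 50 µmol photons m⁻² s⁻¹ to an OD730 near 1. Resuspend in 50 mM HEPES pH 7.5, 10 mM MgCl2, 5 mM CaCl2 and 0.5 M sucrose. Beat with 0.1 mm beads for six 30 second bursts, icing between them. Clear at 3,000 g, then pellet at 40,000 g for 30 minutes.

Wash half into low-salt buffer without divalent cations, add 2 mM EDTA (up to 10 mM if needed), then return it to magnesium buffer. Sonicate briefly only if stripping is poor, since this releases lumenal carriers. EDTA also removes phycobilisomes, antennae that spinach lacks, so stripped membranes capture less light at equal chlorophyll.

Follow A340 with 5 to 10 µg chlorophyll per mL, 0.5 mM NADP⁺, 5 µM ferredoxin, 0.2 µM FNR and 5 µM plastocyanin or cytochrome c6. Shield the detector and find saturating light first, because in dim light antenna loss masks gradient control. If you must work below saturation, add purified phycobilisomes back to both halves until rates stop rising.

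Assay both halves fresh, with and without FCCP titrated over 1 to 10 µM. Coupled membranes should accelerate, while depleted ones should approach that rate unaided, respond little and show AtpB loss on a blot. Blot for phycocyanin too, to compare antenna content. Cyanobacterial membranes lose coupling more readily than spinach, so check this before stripping. If they are leaky, switch to lysozyme and osmotic lysis.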